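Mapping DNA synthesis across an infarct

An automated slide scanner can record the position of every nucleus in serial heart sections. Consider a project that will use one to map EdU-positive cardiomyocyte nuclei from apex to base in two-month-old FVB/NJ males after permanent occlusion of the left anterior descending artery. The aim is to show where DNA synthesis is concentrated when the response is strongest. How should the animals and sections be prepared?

The injection dates matter most, because a scanner can find only the nuclei that were making DNA shortly after a dose. It is tempting to label in the days after surgery, while the injury is fresh. In these mice, however, cardiomyocyte labeling is greatest around days 12–15. It falls by about half by days 16–19 and has almost disappeared at one month. A first-week course captures about a tenth of the peak or less, leaving a nearly empty map. Scanning more sections measures that low value more precisely, but cannot recover the later synthesis.

Prepare the material as follows.

1. Count the day of ligation as day 0.
2. Inject 200 µg of EdU intraperitoneally once a day on days 12, 13, 14 and 15.
3. Collect the hearts on day 17, and cut sections at regular intervals through the injured ventricle.
4. Detect EdU together with a nuclear stain and a Tnnt2 intronic RNAscope probe. The probe distinguishes cardiomyocyte nuclei from the interstitial nuclei packed around them.
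5. Confirm that some interstitial nuclei contain EdU. If none do, investigate delivery or staining before scanning the batch.
6. Outline the border and infarct zones as separate regions, and check a sample of the software's calls by eye.
7. For each region, divide the number of nuclei positive for both EdU and Tnnt2 by the total number of Tnnt2-positive nuclei.

Even a well-timed map will be sparse. Expect about five labeled nuclei per thousand cardiomyocyte nuclei in the border zone, and about twenty per thousand in the infarct zone. Many individual fields will contain none, so pool enough sections to obtain a useful count for each heart.

The finished map shows DNA synthesis, which does not establish cell division, and it covers only part of the total response. A cumulative map would require labeling from soon after injury to about one month. For a map of the response at its strongest, dose on days 12–15 and scan the day 17 hearts.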